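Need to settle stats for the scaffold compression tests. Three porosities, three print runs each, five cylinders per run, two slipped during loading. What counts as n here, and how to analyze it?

Your n is three per porosity, because the print run is the independent unit and its cylinders are subsamples.

1. Exclude the two slipped cylinders as test failures and report that, leaving 43.
2. Calculate modulus over the same strain window throughout, then average within each run, giving nine values.
3. Run a one-way ANOVA with Tukey comparisons on those means. If each run printed all three porosities together, add run as a block. Log transform if spread grows with the mean.
4. Plot individual cylinders with run means overlaid, and report differences with 95% confidence intervals.

A mixed model on all 43, with run as a random effect, should give nearly the same answer and also estimates variation between runs. If you need more power, add runs before adding cylinders.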